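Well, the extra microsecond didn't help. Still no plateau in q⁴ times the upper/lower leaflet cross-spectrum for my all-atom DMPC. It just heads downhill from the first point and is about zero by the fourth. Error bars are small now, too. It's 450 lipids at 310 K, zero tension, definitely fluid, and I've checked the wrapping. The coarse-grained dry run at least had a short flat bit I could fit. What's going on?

Your box is most likely too small to show the plateau. With 225 lipids per leaflet it is about 12 nm wide, so your lowest q is roughly 0.54 nm⁻¹, already beyond the pure bending regime. The cross-spectrum measures in-phase leaflet motion minus out-of-phase motion, so it falls towards zero as the leaflets decouple around a wavevector qd. More time cannot fix that. All-atom leaflets can decouple at lower q than coarse-grained ones, which could explain why your dry run worked, though you'll need to check qd for your DMPC model.

You can probably still get kappa from this trajectory using the lipid orientation method of Watson, Brown and colleagues, which works at shorter wavelengths. Compute head-to-tail directors and look for a plateau in q² times their longitudinal spectrum, below about 1 nm⁻¹. Expect very roughly 25 to 35 kT, depending on the force field. Real-space splay analysis makes a useful cross-check.

Gridding could be steepening the decline, because coarse cells and smoothing suppress high-q amplitudes. Recompute the first few modes directly from the phosphorus positions. If the curve flattens, the surface construction was contributing, and if it doesn't, size is the explanation.

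If you need a height-based value, use about 2,000 lipids, giving a 25 nm box and a lowest q near 0.25 nm⁻¹, and allow for slower relaxation. Fit the cross-spectrum C(q) to L²q⁴C(q)/kT = (1/κ + q²/κθ)(1 − (q/qd)⁴), where L is the box width, leaving κ, the tilt modulus κθ and qd free. You need more than three distinct q values below 0.9qd. Avoid quoting kappa from your current first point, which mixes bending with tilt and decoupling.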